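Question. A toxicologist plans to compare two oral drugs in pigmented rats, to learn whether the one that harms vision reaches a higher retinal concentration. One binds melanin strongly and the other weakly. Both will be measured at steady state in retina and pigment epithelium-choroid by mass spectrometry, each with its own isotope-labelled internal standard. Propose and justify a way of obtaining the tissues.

Model answer. Unequal ion suppression between tissues is the familiar concern, but the labelled standards correct for it.

The real choice is whether to process a specimen when processing might carry off the thing being measured. Such losses are easily overestimated, because detection can survive treatments that destroy much else. Vesicle preparations briefly exposed to detergent and then dyed can still give cells almost undiminished fluorescent spots, although nobody knows why.

Here, a worker who assumes that fixative washes out small molecules will dissect fresh, which tends to leave pigment on the retina. If the pigmented layer is a hundred times richer in drug, 1% carry-over doubles the retinal reading. The strong binder is inflated more, so a difference in melanin binding could pass for a difference in retinal exposure.

Short fixation gives a cleaner separation at surprisingly little cost. Expect about 70–140% of fresh values in pigmented rats, although the evidence is slight, the retention is unexplained, and albino tissue can read a third to a half low.

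Immediately after euthanasia, withdraw aqueous and vitreous with the eye in place. Enucleate, fix in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature, quarter the eyecup and lift off the retina. Confirm separation histologically. Validate each drug beforehand in fixed and fresh fellow eyes, keeping retina, choroid and sclera together. This should reveal overall loss, though it cannot exclude movement between layers.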